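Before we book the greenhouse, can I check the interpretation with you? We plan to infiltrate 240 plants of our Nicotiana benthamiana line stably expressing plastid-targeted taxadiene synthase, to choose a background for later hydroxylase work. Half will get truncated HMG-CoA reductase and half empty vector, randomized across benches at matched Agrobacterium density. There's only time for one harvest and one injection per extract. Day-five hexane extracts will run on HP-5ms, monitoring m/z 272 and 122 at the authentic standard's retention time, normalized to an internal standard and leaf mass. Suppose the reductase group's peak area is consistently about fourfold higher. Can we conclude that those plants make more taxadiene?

Let's start with what separates our two groups. Randomization and matched Agrobacterium density take care of bench position and the general response to infection. The internal standard covers extraction losses and injection volume. Reductase expression could stress leaves and change their water content, but a fourfold artifact from fresh mass would require losing three quarters of that mass, which we would see. Single injections are also fine with 120 plants per group.

The harder problem is that the reductase changes what else is in the extract. It raises flux through the cytosolic mevalonate pathway, whereas our synthase sits in the plastid and draws mainly on the MEP pathway. Precursors can cross between them, so a real increase is possible, but the most direct effect should be more endogenous terpenoids, which hexane extracts well. The empty-vector plants won't share that background.

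Could any of it look like taxadiene? An ion at m/z 272 is common to diterpene hydrocarbon isomers and dehydrated diterpene alcohols, including geranyllinalool, whose derivatives this plant makes. Requiring m/z 122 and the right retention time helps considerably, but terpenes share many fragments, and we don't know that nothing induced elutes there. The authentic standard tells us where taxadiene runs without showing that it is alone. A heavier matrix can also improve transfer through the inlet, although that is unlikely to give fourfold for a hydrocarbon. An induced contaminant would be just as consistent across plants as a real gain, so replication cannot separate them.

We should therefore add a few plants lacking the synthase, infiltrated with each construct in the same batch, and acquire full scans alongside the selected ions in each injection. If those plants show no peak and the enlarged peak matches the standard's spectrum and ion ratio, we can conclude that the reductase group accumulates more taxadiene. On peak area alone, we risk choosing a background for making more of something else.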